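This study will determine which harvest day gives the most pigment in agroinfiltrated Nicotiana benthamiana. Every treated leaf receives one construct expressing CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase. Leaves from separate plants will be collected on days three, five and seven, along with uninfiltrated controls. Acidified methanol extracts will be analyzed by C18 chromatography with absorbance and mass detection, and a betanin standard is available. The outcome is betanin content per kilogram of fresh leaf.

Peak assignment. The identity of the main betacyanin would need special attention if sugar attachment were left to the host. Leaves given only CYP76AD1 and DODA1 are expected to make mostly gomphrenin I, the 6-O-glucoside, which shares betanin's mass and has nearly the same absorbance. Our construct supplies a 5-O-glucosyltransferase, so glucose is directed to the position that yields betanin. We will therefore assign betanin routinely, from retention time against its standard, m/z 551.15 and absorbance near 538 nm.

Quantification. We will integrate the betanin peak at 538 nm and convert its area to concentration with a calibration curve, diluting any extract that falls above the calibrated range. Content in milligrams per kilogram equals concentration in milligrams per liter, multiplied by the dilution factor and the extract volume in liters, divided by fresh mass in kilograms. Uninfiltrated leaves will show any background signal.

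Comparison. The plant is the unit of replication, so leaves from one plant will be averaged. We will compare harvest days by analysis of variance and report means with confidence intervals.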